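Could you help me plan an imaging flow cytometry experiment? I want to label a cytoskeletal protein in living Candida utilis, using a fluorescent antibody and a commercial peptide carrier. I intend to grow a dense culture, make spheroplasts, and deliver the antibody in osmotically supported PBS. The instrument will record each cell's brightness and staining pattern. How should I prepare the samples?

Proteins as large as tetrameric β-galactosidase enter walled C. utilis when Xfect is the carrier, and internal plus surface activity roughly matches that of spheroplasts. Antibody delivery improves in salt-free MES, so put your effort there.

Collect cells below an OD600 of 1 and add the antibody–Xfect mixture in 10 mM MES, pH 6.0, without salt. Wash with PBS, and score interior fluorescence against a carrier-free control. If wall-bound protein conceals poorer entry, spheroplasts could still help with dim interiors. Make your first run with intact cells.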